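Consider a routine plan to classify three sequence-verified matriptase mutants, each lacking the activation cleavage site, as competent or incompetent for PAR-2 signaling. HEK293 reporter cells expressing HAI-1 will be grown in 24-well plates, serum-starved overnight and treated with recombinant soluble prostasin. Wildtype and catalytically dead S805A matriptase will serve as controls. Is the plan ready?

Serum could raise reporter background, but overnight starvation addresses that. Less conspicuously, an isolated component is standing in for one that belongs to a larger structure. Partners that rely on that structure then get overlooked. Thus a lone HIV envelope subunit misses many antibodies directed at it, possibly because they favor the assembled envelope.

Here the isolated component is prostasin. Both controls can behave perfectly while functional mutants are classed as incompetent. Zymogen-locked R614Q gives just this false negative, yet roughly equals wildtype when active, anchored prostasin is coexpressed, probably because it needs its partner in the same membrane.

The plan therefore needs revision. Replace the protein with 100 ng of full-length prostasin plasmid per well, keeping HAI-1 at 100 ng. Add inactive S238A prostasin and empty-vector conditions, include R614Q as a positive control, and require it to signal with active prostasin before classifying any other mutant.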